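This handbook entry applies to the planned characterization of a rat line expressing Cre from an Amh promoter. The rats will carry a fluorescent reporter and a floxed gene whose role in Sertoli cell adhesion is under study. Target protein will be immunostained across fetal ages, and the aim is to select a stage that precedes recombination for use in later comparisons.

A quick protein stain could pass recombined cells as untouched. In mixed C57BL/6–129 Plekha5 AMH-Cre mice, ROSA26-YFP labels essentially all Sertoli cells unexpectedly early, by embryonic day 12.5, while protein from floxed Nr5a1 disappears a day later. Labs' results differ, and these dates aren't established for rats.

1. Stain the reporter at your candidate stage and later, in Cre-positive rats with wild-type target alleles, because even partial labeling reveals Cre activity.
2. Co-stain target and reporter, because protein loss has its own schedule.
3. If the candidate is labeled, try younger fetuses, because onset requires a negative stage.
4. Approve only an unlabeled baseline.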